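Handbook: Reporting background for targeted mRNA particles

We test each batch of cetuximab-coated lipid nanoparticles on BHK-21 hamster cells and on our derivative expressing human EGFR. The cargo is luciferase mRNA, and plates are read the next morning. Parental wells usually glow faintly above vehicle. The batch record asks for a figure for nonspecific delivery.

1. Give both lines vehicle, particles, and particles plus free cetuximab. Parental cells need blocking too, because cetuximab misses mouse EGFR but may recognize hamster EGFR.
2. Add blocker an hour early and maintain it. Titrate from about 80 µg/mL until inhibition plateaus, since partial blocking inflates background.
3. Subtract vehicle from normalized readings. Record blocked engineered wells as background, since their receptors are occupied.
4. Report reproducible parental inhibition, absent with isotype antibody, as probable hamster EGFR delivery. Evidence for this is limited, so stain for support and confirm by knockdown.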